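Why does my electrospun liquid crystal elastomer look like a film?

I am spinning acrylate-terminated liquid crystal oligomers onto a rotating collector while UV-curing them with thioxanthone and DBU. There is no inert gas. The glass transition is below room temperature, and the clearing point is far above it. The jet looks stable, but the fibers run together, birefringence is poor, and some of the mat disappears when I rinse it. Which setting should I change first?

Best answer: Try warming the collector surface to around 50 °C. An infrared lamp will do it, and the chamber can stay around 26 °C. Measure the clearing point of your uncured oligomer beforehand and remain under it.

Fibers that look melted make most people reach for a chiller. Yours, however, only set by crosslinking, and all three symptoms fit undercuring. Heat probably makes the acrylates propagate faster, helps reactive ends meet and reduces inhibition by oxygen. Those gains can outweigh the quicker flow, leaving fibers both better separated and better aligned.

Make the recipe serve the same goal. Use 8–16% thioxanthone and 12–20% DBU on oligomer mass, and get your spinnability by branching short diacrylates with a tetrathiol, because long linear chains leave fewer reactive ends per gram.

Be aware that this advice has only qualitative backing in one chemistry, and chilling has not been tested. Spin once with the heater on and once with it off, rinse both mats in dichloromethane, and inspect them by electron and polarized microscopy. Check both, because nice fibers can still be unaligned.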